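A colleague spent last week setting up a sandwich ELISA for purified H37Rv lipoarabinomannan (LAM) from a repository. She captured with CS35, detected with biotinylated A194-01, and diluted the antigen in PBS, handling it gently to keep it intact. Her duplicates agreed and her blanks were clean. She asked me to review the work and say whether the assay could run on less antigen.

Each well's signal comes from antibodies binding arabinan termini. Many carry succinate or other esters that probably block binding, and her gentle handling preserves them. I recommend deacylating an aliquot in 0.25 N NaOH, initially for two hours at 37 °C, then neutralizing and desalting. She should expect saturation with roughly eight- to tenfold less LAM. The anchor's fatty acids also come off, which hurts direct coating but carries no net cost with antibody capture. Evidence is limited to this pair in buffer, so she should titrate mock-treated LAM alongside, matched by carbohydrate.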